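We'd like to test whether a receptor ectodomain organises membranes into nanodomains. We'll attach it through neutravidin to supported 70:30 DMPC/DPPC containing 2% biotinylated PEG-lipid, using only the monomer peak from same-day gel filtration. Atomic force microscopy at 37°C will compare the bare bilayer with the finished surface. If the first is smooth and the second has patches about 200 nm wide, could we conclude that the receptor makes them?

Reviewers will think of preformed aggregates, which your fresh monomer fraction makes unlikely. The weaker point is that the control omits the means of attachment along with the thing attached. In a material on the edge of a transition, even a supposedly passive connector may change the state, and its effect gets credited to the molecule under study.

Your bilayer is about six degrees above its predicted melting range, and there neutravidin alone produces patches under 300 nm. They are thought to be gel, though how they form is unknown. You could therefore get exactly that result from a receptor that does nothing. A fluorescence check of the linker-only surface wouldn't protect you, as it looks even and recovers completely after bleaching.

Image the same bilayer three times at 37°C, in 3 µm fields: bare, after an hour with neutravidin at your working loading, and after adding receptor. Compare linker-only diffusion with that on equally loaded DMPC, using the same support, anchor fraction and temperature, and take a reproducible drop of around 15% seriously. Then test the receptor on a composition, probably near 90% DMPC, where neutravidin alone leaves no domains and diffusion matches the fluid reference.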